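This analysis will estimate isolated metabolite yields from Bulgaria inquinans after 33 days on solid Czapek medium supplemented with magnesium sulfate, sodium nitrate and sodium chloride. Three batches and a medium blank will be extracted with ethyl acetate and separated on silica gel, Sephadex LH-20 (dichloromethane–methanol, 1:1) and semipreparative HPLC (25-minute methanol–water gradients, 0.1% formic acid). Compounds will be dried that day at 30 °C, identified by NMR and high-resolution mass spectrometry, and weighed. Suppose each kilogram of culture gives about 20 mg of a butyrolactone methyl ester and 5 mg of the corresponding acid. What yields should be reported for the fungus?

Because the ester and its parent acid are isolated together, we considered whether methanol could have produced one from the other during purification. Fischer esterification ordinarily needs a strong acid, heat or prolonged contact. Extraction here uses ethyl acetate, the Sephadex eluent is neutral, and HPLC involves only 0.1% formic acid in aqueous methanol for 25 minutes, followed by same-day drying at 30 °C. These conditions should give traces at most, whereas explaining 20 mg of ester beside 5 mg of acid would require roughly 80% conversion. Ester formed in the collected acid fraction would also appear as an impurity in that fraction's NMR spectrum.

Both compounds will therefore be treated as fungal products, given their absence from the medium blank. Masses will be expressed per kilogram of culture as the mean and standard deviation of the three batches, without correction for purification losses. The isolated yields to report are about 20 mg/kg for the butyrolactone methyl ester and 5 mg/kg for the corresponding acid.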